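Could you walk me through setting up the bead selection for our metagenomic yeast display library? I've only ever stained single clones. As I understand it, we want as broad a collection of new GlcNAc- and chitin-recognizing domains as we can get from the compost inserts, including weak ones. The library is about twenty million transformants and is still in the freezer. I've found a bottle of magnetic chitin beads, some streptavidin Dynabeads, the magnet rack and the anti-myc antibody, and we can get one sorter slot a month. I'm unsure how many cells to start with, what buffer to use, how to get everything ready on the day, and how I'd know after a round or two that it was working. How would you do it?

I'd run two parallel selections, one on magnetic chitin and one on Dynabeads coated with biotinylated GlcNAc-polyacrylamide, which you'd need to order. Untreated chitin can miss terminal GlcNAc binders even with good display, probably because too few chain ends are accessible, so include chitinase-treated beads in that arm. Do two or three gentle bead rounds before sorting, because bead avidity preserves weak binders.

Beforehand, partially digest half the chitin beads to create new ends. Conditions need testing, but try 0.1 to 1 mg/mL Trichoderma viride chitinase at pH 6 and 25 °C for 15, 60 and 240 minutes. Wash thoroughly, since released sugars compete. Check that they remain intact and magnetic, and ideally compare them with untreated beads using yeast displaying a known end binder, before mixing the halves.

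Thaw at least 200 million viable cells, tenfold coverage, into 500 mL SD-CAA and plate dilutions to check. Grow overnight at 30 °C, freeze spare aliquots, then induce in SG-CAA at OD600 0.5 to 1 for 20 hours at 20 °C. Check myc, expecting a low percentage if the inserts are random fragments. Use about a billion cells per arm, reckoning ten million per mL at OD600 1.

On the day, wash cells and beads in 20 mM HEPES pH 7.4, 150 mM NaCl, 2 mM calcium chloride and 0.1% BSA. This removes competing galactose and supports calcium-dependent lectins. Coat 100 µL Dynabeads with roughly 10 µg polymer for 30 minutes and wash. Start with a similar volume of chitin slurry. Deplete the cells against bare Dynabeads, ideally carrying sugar-free polymer, for an hour, then rotate the unbound cells with target beads in 5 to 10 mL for two hours at 4 °C. Collect on the magnet, wash once gently and put beads and cells straight into 50 mL SD-CAA with penicillin and streptomycin. Remove the beads before reinducing. Subsequently, use at least ten times the recovered cell number and two or three washes, freezing every round.

Plate input and output dilutions each time, alongside control beads and empty-vector yeast. Round one may look like background, but recovery should climb well above controls by round two or three. Rehearsing with a known binder spiked at 1 in 10,000 is worthwhile.

Use the sorter to collect myc-positive GlcNAc binders generously, but sort the chitin arm on myc alone. Sequence early rounds too, since later ones lose diversity.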